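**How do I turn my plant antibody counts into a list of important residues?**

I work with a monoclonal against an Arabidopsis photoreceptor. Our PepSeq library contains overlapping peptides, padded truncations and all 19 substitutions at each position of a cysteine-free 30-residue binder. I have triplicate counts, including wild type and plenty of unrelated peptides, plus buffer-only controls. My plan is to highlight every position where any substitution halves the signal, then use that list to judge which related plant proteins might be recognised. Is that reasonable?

Your list would probably label flanking residues as contacts. Introducing a lone cysteine tends to reduce enrichment anywhere in the peptide, so your rule could flag positions the antibody never touches. Expect that loss even though dimerisation might seem likely to improve capture. Other flanking replacements can also move scores a long way, in either direction and without a consistent amino acid trend.

I would analyse the data as follows.

1. Convert counts to reads per million. Bin peptides by their abundance in the buffer-only controls, then subtract each peptide's control mean.
2. Calculate Z = (value − bin mean) / bin standard deviation, taking both statistics from the bin's 95% highest-density interval. Your unrelated peptides supply the background.
3. Locate the epitope with the overlapping peptides and refine its ends with the truncations. These should keep a constant length through alanine, glycine, serine and threonine padding at the opposite end.
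4. Group substitutions outside those boundaries by the amino acid introduced, and compare each group with the wild-type range.
5. Divide each flanking cysteine variant's Z by wild-type Z and take the median. This estimates the fraction of the score retained when cysteine is added to a peptide with an intact epitope.
6. Inspect the spread of the other flanking variants. It tells you whether context alone can halve your signal.
7. Call a position critical only if most replacements abolish binding. For a strong parent, try mean Z below 5 for at least 12 of 19. Never rely on cysteine alone.
8. Check that your calls lie inside the trimmed epitope. Z measures enrichment, so confirm important affinity claims by a method such as surface plasmon resonance.

Step 5 also checks the expectation itself, which rests on few antibodies. Disulfide formation is only a possible explanation, and the penalty is not established for folded proteins, so test your related plant proteins directly.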